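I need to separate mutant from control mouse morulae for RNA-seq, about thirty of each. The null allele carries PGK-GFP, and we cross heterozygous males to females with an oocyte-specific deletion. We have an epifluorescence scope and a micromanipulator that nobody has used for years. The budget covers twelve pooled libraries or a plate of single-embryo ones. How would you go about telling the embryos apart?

I'd sort by GFP if it's visible in time, make single-embryo libraries, and confirm each genotype from the reads. Sixty embryos fit on one plate, and a sorting mistake only means relabelling a sample, whereas it would contaminate a pool. You won't need the micromanipulator.

Assuming the females' deleted allele carries no GFP, green embryos are maternal-zygotic mutants. Dark ones, once GFP is fully on, lack the maternal product but have a wild-type paternal allele, so include some embryos from Cre-negative mothers if you also want normal controls.

1. Look up when the embryo starts transcribing your gene strongly, ignoring maternal RNA, because PGK-GFP can follow its host's timing. A gene that is strong by eight cells, like Pou5f1, should allow morula sorting, while a later one, like Sox2, may leave carriers dark until the blastocyst. That's only a guide, so try one or two litters first. Score them as morulae, culture them individually to blastocysts, and genotype by PCR. About half should be green, with no carriers among the dark ones.
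2. For the experiment, collect about 80 embryos at E2.5 from at least four females, and culture in KSOM until compacted.
3. Image them in numbered drops of M2 under oil on a glass-bottomed dish. Use a 20x objective and a fixed, brief exposure, with wild-type embryos to set the background.
4. Match the groups by stage and litter, and photograph each embryo so you can spot developmental delay later.
5. Remove the zona with acid Tyrode's, wash off the polar bodies where possible, and rinse three times in PBS with 0.1% PVA. Transfer each embryo in under 0.5 µl to lysis buffer with RNase inhibitor, freeze on dry ice, and store at -80°C.
6. Use Smart-seq2 or a similar full-length method, aiming for two to three million reads each, with genotypes mixed across the plate.
7. Add GFP to your reference, and check both GFP reads and coverage of the deleted exons. Total gene counts can mislead because null alleles often still make a transcript.

If the pilot shows GFP is too faint, collect about 80 blind and genotype from the reads alone. At a late locus both kinds of read may be scarce, so test this on a few embryos first. I'd choose pools, six per genotype with five embryos each, only if sorting proves essentially perfect and your lab lacks a dependable single-embryo protocol.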